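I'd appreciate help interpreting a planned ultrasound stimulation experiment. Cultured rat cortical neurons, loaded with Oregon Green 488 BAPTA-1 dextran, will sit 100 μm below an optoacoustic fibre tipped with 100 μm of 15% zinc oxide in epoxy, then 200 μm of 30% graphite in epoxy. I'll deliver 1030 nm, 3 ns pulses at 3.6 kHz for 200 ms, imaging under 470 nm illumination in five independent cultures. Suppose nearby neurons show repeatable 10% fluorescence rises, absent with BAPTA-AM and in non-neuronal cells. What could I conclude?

The two coatings do different jobs. Zinc oxide scatters the light and spreads it across the outer layer, where graphite absorbs each nanosecond pulse and expands rapidly, launching a pressure wave.

For direct optical stimulation to explain your signal, substantial light would have to cross that absorber. Graphite absorbs strongly at 1030 nm, and 200 μm at 30% loading should be effectively opaque, transmitting, as a rough estimate, a percent or less. Whatever escapes is diffuse, and neurons without an added photosensitive protein absorb very little at this wavelength. Water absorbs only a fraction of a percent of that remainder across the 100 μm gap. Leakage is therefore not a credible explanation with an intact coating. The 470 nm illumination is present before and after each burst, so it would not explain responses timed to the stimulus either.

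You could conclude that the fibre reproducibly evokes calcium responses in nearby cortical neurons, through energy absorbed in its tip. Loss of the signal with BAPTA-AM shows that it reflects intracellular calcium, and the flat non-neuronal cells argue against a general optical or dye artefact. A 10% rise is a reasonable size for neuronal activation with this indicator.

Report it as neuronal stimulation by the optoacoustic emitter, a description that covers both the pressure and the accompanying warmth from the tip, and give the amplitude and responding fraction using the five cultures as your replicates.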